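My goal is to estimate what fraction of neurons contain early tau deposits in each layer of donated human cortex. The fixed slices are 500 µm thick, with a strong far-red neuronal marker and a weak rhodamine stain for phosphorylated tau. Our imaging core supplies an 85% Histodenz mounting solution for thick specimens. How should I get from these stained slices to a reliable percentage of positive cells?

That mountant could make weakly positive neurons score as negative. Rhodamine is a xanthene dye, and its brightness falls as iohexol (Histodenz) increases. Substitute OPTIClear, where 25% 2,2'-thiodiethanol and 20% N-methylglucamine allow refractive index matching with just 32% iohexol (all w/v, pH 7-8 with HCl).

Soak the slices for six hours at 37 °C, mount in the same liquid, and scan without delay. Expect residual dimming, and measure it against buffer on a spare slice. Set your threshold from identically mounted negative controls, then divide positive neurons by total neurons in each layer.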